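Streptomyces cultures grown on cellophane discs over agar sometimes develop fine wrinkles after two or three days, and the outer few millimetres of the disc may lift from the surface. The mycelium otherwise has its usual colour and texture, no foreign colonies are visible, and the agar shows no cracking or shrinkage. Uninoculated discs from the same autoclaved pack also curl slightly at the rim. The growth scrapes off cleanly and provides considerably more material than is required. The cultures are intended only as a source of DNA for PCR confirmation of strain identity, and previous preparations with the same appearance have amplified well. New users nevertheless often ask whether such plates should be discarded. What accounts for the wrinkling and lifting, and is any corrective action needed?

The wrinkling and lifting are harmless, and no corrective action is needed. Cellophane swells as it takes up water and shrinks as it loses it, by different amounts along and across the sheet, so it readily puckers and curls at the rim. The uninoculated discs show this happening without any growth. The mycelium adds to the effect by gripping the film and stressing it as it expands.

With normal growth, no sign of contamination, ample material and a record of good amplification, these plates can be harvested as usual. Hold the disc with sterile forceps and scrape from the centre. A portion about the size of a rice grain is plenty for a small DNA preparation, and overloading tends to make lysis worse.

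For new users, a short note in the protocol should settle the question:

- Wrinkled discs and lifted edges are normal, and the plates should be kept.
- Plates should be discarded if they show foreign colonies, mould or unexpected slimy growth.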